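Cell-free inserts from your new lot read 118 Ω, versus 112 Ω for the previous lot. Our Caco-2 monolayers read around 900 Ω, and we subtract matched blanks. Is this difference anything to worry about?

No, that difference is nothing to worry about. Six ohms is less than 1% of your monolayer signal, and small changes in electrode position or medium temperature can shift a reading by that much.

Subtracting matched blanks removes the offset anyway. Even with the wrong lot's blank, a 900 Ω reading would give 788 Ω instead of 782 Ω, which would not change your interpretation.

Carry on with the new lot, using two or three blanks in the same medium and at the same temperature as the cells. Multiply the corrected resistance by membrane area as usual, and note the lot change in your records.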